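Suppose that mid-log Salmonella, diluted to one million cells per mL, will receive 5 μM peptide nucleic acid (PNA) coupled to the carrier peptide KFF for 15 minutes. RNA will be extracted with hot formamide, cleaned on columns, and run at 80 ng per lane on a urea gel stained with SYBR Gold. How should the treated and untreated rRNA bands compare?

So little RNA might seem hard to see, but SYBR Gold readily detects 80 ng.

A subtler issue is that an everyday extraction is being applied to drug-exposed cells. Certain pairings of treatment and preparation create differences that were never present in life. For unknown reasons, PNA carried by the peptide Tat, at 10 μM, yields displaced 23S and 16S bands after hot formamide and cleanup, but not after lysozyme lysis.

That artifact depends on the particular conjugate, so each must be judged intact. Here it is KFF-PNA, which is already known to come through this extraction without the shift at this dose, time and cell density in Salmonella. Proceed with hot formamide as planned, and expect the treated 23S and 16S bands to line up with the untreated ones.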